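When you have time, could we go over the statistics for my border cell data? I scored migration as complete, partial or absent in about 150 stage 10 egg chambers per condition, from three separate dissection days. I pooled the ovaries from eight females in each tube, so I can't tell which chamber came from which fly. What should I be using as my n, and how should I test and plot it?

Your n is three per condition, assuming one tube per condition each day. The tube is your smallest independent unit, because chambers within it share flies and handling. Pooling females is fine. Report it as "three independent experiments, eight females each", with the chamber counts.

I'd calculate the proportion with complete migration in each tube, then compare two conditions using a paired t test, paired by day. For more conditions, use ANOVA with condition and day as factors, followed by Dunnett's comparisons against the control. If proportions lie near zero or one, analyse logits, adding 0.5 to both the complete and incomplete counts. Give the effect size and its 95% confidence interval.

If partial versus absent matters biologically, use ordinal mixed regression (clmm in R's ordinal package), with condition and day as fixed effects and tube as a random effect, though so few tubes make it fragile. Avoid chi-squared or Fisher's tests on pooled chambers, which ignore variation between tubes.

Plot stacked bars showing the three categories, alongside the percentage complete for each tube as dots joined by day.

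Three replicates will only detect large, consistent effects. For subtler ones, plan five or six independent crosses, scored blind, since extra replicates usually help more than extra chambers.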